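Glance at an electron micrograph of the protein vimentin mixed with zinc, and you might decide that it has barely assembled. Yet an unwashed drop under a light microscope contains long, thick bundles. These probably stick poorly to the electron microscope's sample grid, or leave during blotting and washing.

Fly researchers can be similarly misled. Flies lacking the protein parkin accumulate a chemical mark on damaged mitochondria, but isolating the mitochondria hides most of the increase. The swollen, broken ones probably end up in discarded fractions. In both cases, the change under study seems to make its own evidence harder to collect.

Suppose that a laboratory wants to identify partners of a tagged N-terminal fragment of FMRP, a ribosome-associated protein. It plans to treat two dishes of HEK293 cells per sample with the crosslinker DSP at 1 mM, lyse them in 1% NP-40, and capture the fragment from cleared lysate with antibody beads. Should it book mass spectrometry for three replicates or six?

Before counting replicates, notice that one step joins molecules together and a later one removes anything large. A loss that depends on size will recur in every replicate. Here the clearing spin does the selecting, as grid preparation and mitochondrial isolation appear to do. At 0.5–1 mM DSP, most of the fragment pellets, probably tied into networks with its partners. Six runs could agree nicely on a depleted list.

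Those other researchers can skip the troublesome separation, but this capture needs soluble material, so the dose must change. The fragment stays soluble at 1–10 µM, about a hundredfold below custom and beyond the reach of a few halvings. Schedule a pilot spanning 0.5–100 µM, including 10 µM and an untreated sample, for 30 minutes at room temperature. Blot equal shares of pellet and supernatant, and take the highest dose before the fragment or a known partner shifts into the pellet. Confirm crosslinking on a non-reducing gel, then book at least three replicates, with identically treated controls lacking the fragment.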